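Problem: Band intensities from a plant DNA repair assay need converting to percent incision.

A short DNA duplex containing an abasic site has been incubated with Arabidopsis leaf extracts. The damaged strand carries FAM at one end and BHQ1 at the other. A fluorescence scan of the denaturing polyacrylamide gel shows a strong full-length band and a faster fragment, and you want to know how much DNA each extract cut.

Solution: Measure relative brightness in the gel itself. BHQ1 can lose most of its quenching during the run, probably through chemical modification, leaving intact strands over half as bright as product. Corrections from solution readings or FRET distances can therefore greatly underestimate incision.

Run equimolar intact and fully cut standards, scan before staining, and subtract background. Divide the cut standard's signal by the intact standard's to obtain f. The fraction incised is P/(P + f × S), where P is the fragment's intensity and S is the full-length intensity. Remeasure f whenever the probe or gel conditions change.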